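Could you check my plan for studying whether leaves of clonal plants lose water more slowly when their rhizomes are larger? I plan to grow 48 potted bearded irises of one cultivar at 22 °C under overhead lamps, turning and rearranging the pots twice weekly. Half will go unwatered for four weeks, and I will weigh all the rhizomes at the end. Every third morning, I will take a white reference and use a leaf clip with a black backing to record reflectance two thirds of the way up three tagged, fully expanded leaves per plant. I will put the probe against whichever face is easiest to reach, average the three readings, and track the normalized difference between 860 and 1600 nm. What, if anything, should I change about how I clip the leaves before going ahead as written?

The choice we should look at hardest is using whichever face is easiest to reach. In a typical broad leaf, the upper and lower faces differ in surface and underlying tissue, so mixing them adds noise. It could even add bias if wilting changed which face we could reach. Bearded iris, though, has upright, sword-shaped leaves that are unifacial above the sheathing base. Both sides are developmentally the same surface and have essentially the same anatomy, and two thirds of the way up we should be in that part of the blade.

Could the two sides still diverge by acclimating to different light? That would be plausible beside a window, but with overhead lamps and pots turned twice weekly, neither side should be consistently favoured.

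We might also wonder whether repeated clipping changes the leaf, since rubbing off wax could speed water loss and pressure could bruise it. However, these are sturdy leaves, each contact is brief and occurs only every third day, and the watered plants get the same handling. Any small marked patch should matter little to the water balance of the whole blade.

Then there is the backing. As a leaf dries, it absorbs less at 1600 nm, so more light passes through, and a white backing would return some of it to the probe. Our black backing absorbs that light. Could the thick leaf saturate the signal instead? That is mainly a concern in the strong water bands near 1450 and 1940 nm, whereas absorption at 1600 nm is moderate enough to remain responsive.

So we can go ahead with the clipping as written. I expect the two faces to give practically interchangeable readings, with the index falling as the unwatered leaves lose water, and I am quite confident that standardizing the face would gain us nothing useful.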